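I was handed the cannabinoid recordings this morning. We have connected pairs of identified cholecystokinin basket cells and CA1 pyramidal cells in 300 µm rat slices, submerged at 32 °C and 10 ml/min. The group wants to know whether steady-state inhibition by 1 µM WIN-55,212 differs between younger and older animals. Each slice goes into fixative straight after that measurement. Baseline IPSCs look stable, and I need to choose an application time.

I should use the standard long application, keeping WIN on for at least 10 minutes and until the IPSC has levelled off.

When would that cause trouble? It would if I were merely labelling an input as CB1-sensitive before testing another modulator on it. Prolonged WIN is hard to remove, and chasing it with an antagonist leaves the receptors occupied. For that job, on a rig this fast, I would give a 2-minute pulse and confirm recovery after about 5 minutes of plain wash.

My slices, though, are fixed as soon as WIN has been measured. No later response can be contaminated, so recovery buys me nothing. Stopping early would probably underestimate the inhibition I am meant to quantify, and could make a difference in drug penetration look like an age difference in sensitivity.

I will record a stable baseline, monitor series resistance, and average the plateau sweeps with failures included. Percent inhibition is 100 × (1 − plateau mean/baseline mean). Time-matched vehicle recordings at both ages will show how much is rundown.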